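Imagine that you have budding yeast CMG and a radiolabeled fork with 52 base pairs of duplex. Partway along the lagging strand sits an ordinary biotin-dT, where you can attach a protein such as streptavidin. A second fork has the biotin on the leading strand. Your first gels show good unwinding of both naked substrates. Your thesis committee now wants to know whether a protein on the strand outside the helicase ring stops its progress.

Load the helicase first, attach the protein second, and add ATP last. On a fork this short, a protein that arrives early can cost you about half your product, and you would be tempted to call that stalling. It probably just makes loading harder. We infer that from the effect of mixing order, and it does not happen on every substrate, so you will check yours.

Before starting, choose a protein that will hold on. Streptavidin grips biotin-dT well on a single strand, yet slips off the standard linker in a duplex. You might credit CMG with removing something that simply left. Use traptavidin or a PEG4 spacer, and expose the bound duplex to free biotin without enzyme, for as long and as warm as your assay. If much comes off, change the attachment. Find saturating conditions by gel shift too, beginning with five to ten minutes of binding.

Now mix 5 nM naked fork, 50 nM CMG and 0.1 mM ATPγS, and wait two hours at 37°C. Add excess traptavidin and let it bind. Start the motor with 2.5 mM ATP and excess biotin. After ten minutes at 30°C, quench with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and load a native gel without heating.

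Beside that sample, run one with no traptavidin and one that received it before CMG. If only the last is weak, you have a loading defect. Keep your radiolabel on the biotinylated strand, since bypass should leave it shifted. That shift should be equally complete with or without free biotin, telling you the protein was there from the start. Your leading-strand fork should show strong inhibition.

Finally, look for pauses by adding competitor with ATP and sampling over time. Should one appear, compare melting of bound and unbound forks, because a protein can also delay CMG by stabilizing the duplex.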